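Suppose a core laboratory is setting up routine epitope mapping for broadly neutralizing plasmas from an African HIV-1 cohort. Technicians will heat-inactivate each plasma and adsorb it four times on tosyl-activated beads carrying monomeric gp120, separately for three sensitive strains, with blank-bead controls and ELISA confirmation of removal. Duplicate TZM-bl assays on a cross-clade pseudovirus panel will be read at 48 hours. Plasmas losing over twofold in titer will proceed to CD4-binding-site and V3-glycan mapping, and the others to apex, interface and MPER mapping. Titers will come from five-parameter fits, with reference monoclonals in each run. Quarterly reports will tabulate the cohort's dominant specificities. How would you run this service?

An IgG molecule should come through heat inactivation intact, and dilution or nonspecific loss over four bead transfers will show in the blank-bead control. Using three sensitive strains also reduces the chance that one unusual sequence determines the result.

What the antibody meets on the beads, however, differs from what it meets on a virus. Monomeric gp120 lacks neighbouring protomers, is more flexible and carries differently processed glycans. A CD4-binding-site or V3-glycan antibody that prefers the closed trimer may stay in solution through all four rounds, even though it neutralizes that strain, although results on this for V3-glycan antibodies differ between laboratories. The ELISA would still look clean, because it confirms only that monomer binders were removed. That plasma would go to apex, interface and MPER mapping and never be tested for its real target. Conversely, some apex antibodies bind certain monomers, and a mixed plasma can lose over twofold while retaining an important second specificity. The quarterly tables would then partly reflect the sorting rule.

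The reporter cells also encounter everything else in the plasma. Antiretrovirals such as efavirenz or dolutegravir can survive heating and adsorption, then block pseudovirus infection. This would resemble broad activity that gp120 cannot remove. Treatment status is not stated, and neither blank beads nor reference monoclonals would expose it.

I would run the service with two changes. First, keep adsorption as supporting evidence but map every plasma against a compact set of mutant pseudoviruses covering all five sites, allowing mixed or unresolved calls. Second, unless drug activity has already been excluded, screen at intake against a murine leukemia virus envelope pseudotype and use purified IgG where it is inhibited. I am fairly confident that strict branching risks misclassifying some plasmas, though I cannot say how many, while the drug risk depends on the cohort.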